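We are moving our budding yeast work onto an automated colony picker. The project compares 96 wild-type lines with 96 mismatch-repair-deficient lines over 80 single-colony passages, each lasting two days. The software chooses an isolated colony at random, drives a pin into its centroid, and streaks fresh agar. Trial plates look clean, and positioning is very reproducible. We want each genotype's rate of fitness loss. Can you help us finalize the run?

Change the pickup step first. A pin that always lands on the centroid samples the same nutrient-poor region at all 80 passages. That can favor stress survival over growth and inflate the apparent fitness loss, however randomly the colony was chosen. An offset toward the perimeter would favor fast growers instead.

1. Keep the random choice and the fixed two-day age.
2. Collect the complete colony without touching its neighbors, by hand if the instrument cannot.
3. Disperse it in a deep well holding 1 mL of sterile phosphate-buffered saline, checking initially under a microscope that no clumps survive.
4. Have the robot plate from that well promptly, at a dilution established beforehand.
5. Periodically count viable cells per colony, N, for each genotype, and divide total fitness loss by 80 × log₂N generations.

Faster mutants will still gain during colony growth. The positional evidence also comes from E. coli, and its size in yeast is uncertain. To check, carry some centroid-picked lines alongside and compare growth and heat survival.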